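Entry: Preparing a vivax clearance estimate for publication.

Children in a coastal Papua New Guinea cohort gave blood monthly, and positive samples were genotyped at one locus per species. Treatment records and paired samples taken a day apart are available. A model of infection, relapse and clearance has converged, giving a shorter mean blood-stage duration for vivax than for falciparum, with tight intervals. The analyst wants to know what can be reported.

Likely problem: The vivax mean is probably too short, possibly severalfold. At one locus, a relapse can look identical to continuing infection, and the model tends to divide long infections into short ones linked by relapses. This shortens time to relapse too. Tight intervals and informative priors do not exclude the bias.

What to do:

1. Check the specification. It needs genotype acquisition rates, per-sample detectability and Weibull durations with mean d, shape k and scale d/Γ(1+1/k), plus relapse and liver-clearance rates for vivax. MCMC should sample infection and clearance times with these parameters, respecting treatment and prophylaxis.
2. Set detectability priors from the paired samples. Rough starting points are 0.5 for vivax and 0.7 for falciparum.
3. Run the most important check by simulating your visit schedule over a grid of durations, shapes, detectabilities and relapse rates. Include durations several times your estimate, refit with unchanged priors, and plot fitted against true values. Every true duration that produces an estimate like yours remains plausible.
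4. Check falciparum separately. It is usually recovered, but comes out short with low detectability or small k. Seasonal or uneven exposure tends to matter less.
5. Count runs of consecutive positives and refit vivax without relapses. Mostly isolated positives and a similarly short estimate support brief infections, although missed detections also break runs.
6. Remove alternate visits and refit to assess sensitivity to spacing.

What to report: Unless long durations were recovered in simulation, call the vivax figure a probable lower bound on the mean duration detectable by genotyping. Say that the truth may exceed the upper credible limit and that relapse frequency is probably overstated. Do not claim from this fit that vivax clears faster, and classify recurrences only by probability.

Limits: The evidence comes from one model family with constant relapse rates and detectability, and may partly reflect misspecification. There is no standard correction factor.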